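Can you get less out of an experiment by putting more in? People who simulate proteins surround them with concentrated aromatic probe molecules to coax pockets open. But the flat rings can stack on one another, even when they carry like charges. Fewer remain free, and a pocket may open too rarely to be noticed.

Microbiologists meet something similar with flavonols, plant compounds that can stop Staphylococcus aureus growing. Raise the dose past a narrow range and growth returns, possibly because the compounds clump or precipitate. A screen run only at high doses throws away working inhibitors.

Either way, the amount you added is a poor guide to the effect you get.

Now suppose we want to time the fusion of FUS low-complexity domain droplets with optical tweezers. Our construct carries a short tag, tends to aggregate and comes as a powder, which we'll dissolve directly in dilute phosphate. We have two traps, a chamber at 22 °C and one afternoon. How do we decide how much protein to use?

Notice that we again have molecules that attract their own kind, so the response could turn downward at high loading. Our protein stands where the probes and flavonols stood, and fusion is our open pocket or our inhibited culture. Overshoot, and we might call a perfectly good liquid a solid. The simulator can simply make the probes repel each other. We can't, because attraction is what builds droplets, so we borrow the microbiologist's dilution series.

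We know that the TDP-43 domain, prepared this way, can form smaller, nonfusing droplets and even turn clearer at high concentration. Whether FUS does needs checking. So start at the lowest concentration giving droplets and keep doubling, with pH and sample age matched. Pick the sample in which contacts most often merge, which may be just one step of the series. And if a concentrated tube looks clear, don't conclude that it's barely saturated. Add the same buffer and watch for several minutes to see whether the droplets grow and the tube clouds.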